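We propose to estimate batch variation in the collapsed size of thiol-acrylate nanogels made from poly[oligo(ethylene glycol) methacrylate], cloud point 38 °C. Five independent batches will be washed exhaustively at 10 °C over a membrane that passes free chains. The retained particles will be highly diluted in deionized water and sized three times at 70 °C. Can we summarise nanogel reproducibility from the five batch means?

Review. Multiple scattering is the customary objection, but high dilution answers it. More interesting is the reliance on size, since proper form can hide unfinished work, much as normally moving actin cones in fly testes can leave sperm without individual membranes. When this polymer is heated with dithiol and amine in water, instead of being dripped with them from THF, it can form uncrosslinked aggregates that pass for nanogels until cooled.

For that confusion to arise, loose chains must reach the cuvette. Your cold wash dissolves such aggregates and removes their chains, so the particles being sized have already held together below the cloud point. Proceed as written: average each batch's three readings, and report the mean and standard deviation across the five batches.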